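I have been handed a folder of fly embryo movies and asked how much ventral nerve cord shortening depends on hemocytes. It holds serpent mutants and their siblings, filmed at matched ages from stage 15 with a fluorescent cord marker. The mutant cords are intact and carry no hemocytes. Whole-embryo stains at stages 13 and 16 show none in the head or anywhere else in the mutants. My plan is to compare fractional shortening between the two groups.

The heads are empty too, both before and during condensation. A bare cord would worry me if migration had been blocked with dominant-negative Rac, because cells stranded in the head keep depositing collagen IV there, and the added damage exaggerates the need for hemocytes. These mutants have no stranded cells, so my planned comparison stands. I will divide each cord's lost length by its starting length to get S, then report 1 − S(mutant)/S(sibling), using group means, as the share of shortening lost without hemocytes.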